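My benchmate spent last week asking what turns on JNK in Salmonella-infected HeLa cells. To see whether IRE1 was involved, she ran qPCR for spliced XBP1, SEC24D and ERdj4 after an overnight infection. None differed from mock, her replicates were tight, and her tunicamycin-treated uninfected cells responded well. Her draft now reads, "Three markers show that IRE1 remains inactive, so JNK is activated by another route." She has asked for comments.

The data leave IRE1 undetermined. Her three markers amount to one, because SEC24D and ERdj4 depend on spliced XBP1. Making that transcript requires the ligase RTCB, which can drop during infection, and an uninfected control cannot reveal this. Meanwhile, phosphorylated IRE1 can activate JNK through TRAF2 without cutting any RNA.

She should repeat the infection, sampling at 1, 4, 8 and 22 hours and lysing with phosphatase inhibitors. The priority is the ratio of Ser724-phosphorylated to total IRE1, divided by the same ratio in mock cells harvested alongside. She should also follow RTCB protein, splicing and phospho/total JNK.

Independent IRE1 siRNAs will verify the band and test whether JNK activation needs IRE1. Sensitivity to KIRA6 (0.5 µM) but not 4µ8C (25 µM) would support kinase signalling, although KIRA6 is too unselective to stand alone.

If phosphorylation rises beyond replicate variation, she should write that IRE1 is active without detectable induction of splicing. Not every lab sees this pattern, so she needs to test it before rewriting.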